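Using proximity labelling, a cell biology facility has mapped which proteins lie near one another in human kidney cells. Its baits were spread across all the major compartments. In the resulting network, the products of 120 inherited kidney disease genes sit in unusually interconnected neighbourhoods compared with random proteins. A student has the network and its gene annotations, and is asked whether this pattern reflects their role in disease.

**What else could explain the pattern?**
These genes concentrate in functions, such as cilium assembly, with their own characteristic wiring. Systematic labelling and degree matching leave that untouched.

**Which comparison separates the explanations?**
Use 1,000 equally sized non-disease sets with the same functional composition. A difference that survives goes beyond annotated function.

**How is each set built?**
Begin randomly. Sum the squared differences between disease and control gene counts across broad process terms. Try random single-gene swaps, keeping only reductions, until the sum plateaus. Sampling each term separately fails because genes carry several annotations.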